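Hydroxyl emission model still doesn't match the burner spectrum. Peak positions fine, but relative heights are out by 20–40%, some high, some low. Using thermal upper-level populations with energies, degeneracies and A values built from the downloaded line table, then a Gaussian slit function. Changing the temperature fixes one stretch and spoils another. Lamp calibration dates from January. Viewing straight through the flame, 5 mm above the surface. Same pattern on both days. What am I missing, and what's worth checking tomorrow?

My best bet is self-absorption, assuming this is the ultraviolet band near 309 nm. Ground-state OH along your sightline reabsorbs the strongest lines most, so after normalisation some look low and others high, and no single temperature fixes it.

Before relighting, plot the log of measured over modelled area for isolated lines against absorption strength, upper-state energy and wavelength. A fall with absorption strength points to self-absorption. The cleanest confirmation is a strong and a weak line from the same upper level, whose photon ratio should equal their A ratio regardless of temperature. If the strong one falls short, multiply the emission profile by (1 − exp(−τ))/τ, where τ is the optical depth across the line, and fit the OH column along with temperature. Do this at the true linewidth, before applying the slit function.

Next comes a slip in converting the table, which tends to show as errors grouped by branch or J. HITRAN lists the lower-state energy, so add the transition wavenumber to get the upper one. Use the upper-state degeneracy, based on J rather than N, count nuclear spin consistently, and check that your A column isn't already gA. Comparing with LIFBASE at the same temperature and resolution tests all this quickly. If they still disagree, check that lines labelled with the same upper level give the same upper energy. A wrong P/Q/R label in the table is unlikely, but would give you the wrong upper J and degeneracy without moving the peak.

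If the residuals instead curve smoothly with upper-state energy, the populations aren't thermal. Excited OH is made chemically and often quenched before it equilibrates, especially near the reaction zone. Allow two rotational temperatures and independent vibrational populations.

The January calibration is an unlikely cause, and only needs repeating if the error varies smoothly with wavelength or the optics have changed.

Tomorrow, record at 5 mm with a shorter flame path, then higher up, to help separate absorption from chemistry. Take a mercury lamp line too, since a wrong slit shape distorts blended peak heights. If you mainly need gas temperature and the emission still won't fit, measure OH in absorption instead.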